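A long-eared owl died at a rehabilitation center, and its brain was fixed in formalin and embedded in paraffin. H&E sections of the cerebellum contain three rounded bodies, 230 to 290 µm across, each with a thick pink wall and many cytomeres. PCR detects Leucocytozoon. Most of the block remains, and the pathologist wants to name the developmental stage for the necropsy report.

Such profiles arise when one parasite enlarges a host cell, forming a megalomeront, or when many small meronts pack a vessel. Both routes yield bulk, cytomeres and a wall, so those cannot decide the stage.

The second route, however, predicts vascular anatomy. Therefore, immunostain an adjacent section for alpha-smooth muscle actin, and seek a cellular lining, erythrocytes within an intact wall, and branches. Because capsules can also express actin, report an intravascular meront cluster only when staining and anatomy agree. A megalomeront requires a central body, the enlarged host nucleus. Otherwise, leave the stage undetermined. These criteria are little tested, so check several levels.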